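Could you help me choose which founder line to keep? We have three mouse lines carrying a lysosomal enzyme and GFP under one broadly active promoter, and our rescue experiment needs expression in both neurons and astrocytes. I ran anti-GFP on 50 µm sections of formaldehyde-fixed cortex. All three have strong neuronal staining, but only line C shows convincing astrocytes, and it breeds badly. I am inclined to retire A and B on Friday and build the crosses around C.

Keep all three for now. Lines A and B may have expressing astrocytes that your stain misses. Aldehyde fixation seems to obscure GFP epitopes enough to lose faint cells while neurons still shine, so test that before doing anything irreversible.

Take neighboring sections from each line and from a nontransgenic mouse. Leave half unheated. Wash the others, give them 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, then cool them and rinse in phosphate buffer. Block and stain everything together for GFP plus S100β or NeuN.

Keep the confocal settings constant and sensitive, and set cutoffs from the nontransgenic sections for each treatment. For every line, work out what percentage of S100β cells contain GFP.

I cannot promise a gain, because the evidence covers little variety in fixatives or antibodies. If heating lifts that percentage with blank controls and well-preserved cells and markers, rank all the lines on heated sections. You may find that a good breeder qualifies. If nothing changes, your ranking stands. Either way, confirm expression of the enzyme itself before retiring any line.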